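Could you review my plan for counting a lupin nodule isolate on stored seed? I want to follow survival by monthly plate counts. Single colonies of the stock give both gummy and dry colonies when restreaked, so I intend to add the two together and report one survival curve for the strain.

Find out whether those colonies belong to one organism before adding them together. Two different bacteria can persist through repeated single-colony picks and even nodule passage. This is established for soybean isolates, and your lupin stock deserves the same check, because a pooled curve could blend two death rates.

Find a dilute concentration of buffered sodium deoxycholate that both types tolerate, since killing one would imitate purification. Restreak part of one colony as a control. Vortex the rest at maximum speed for five minutes, half in that solution and half in plain buffer. Deoxycholate treatment has succeeded in practice, though buffer alone might do as well.

Plate dilutions and wait at least a week. Replate several colonies of each type and compare their BOX-PCR fingerprints. Stable types that match suggest variants of one strain, whereas continued splitting leaves purity unresolved. If each breeds true with a reproducibly different fingerprint, identify both and measure a separate survival curve for each.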